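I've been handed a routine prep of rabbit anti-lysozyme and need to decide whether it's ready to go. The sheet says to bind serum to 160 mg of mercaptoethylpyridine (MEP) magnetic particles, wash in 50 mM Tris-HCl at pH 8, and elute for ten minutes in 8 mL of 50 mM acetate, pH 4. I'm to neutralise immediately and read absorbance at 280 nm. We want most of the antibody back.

Anyone would ask whether acid will harm the antibody, but ten minutes at pH 4 followed by prompt neutralisation is mild treatment.

What makes me pause is that a column's eluent is being used without the column. Flow supplies fresh buffer and removes whatever has come loose. One portion of liquid around a mass of adsorbent does neither, so release may stop early.

Here, 160 mg in 8 mL is 20 mg/mL. I could get a very clean eluate containing less than 20% of the bound antibody, and with only an absorbance reading I'd be tempted to blame the serum.

My instinct would be more acid, but with MEP particles this concentrated, going below pH 4 may add nothing. Raising acetate to 0.5 M can bring release to about 75%, at the price of purity near 75%. It probably works by holding the pH better or by a salt effect, and I can't say which. Results elsewhere are mixed, so the sheet needs a trial before I change it.

I'll elute loaded aliquots at 20 mg/mL in 0.05, 0.1, 0.25, 0.5 and 1 M acetate, all at pH 4. Bound antibody will be feed minus unbound minus wash, by ELISA, and I'll express each eluate against that, with SDS-PAGE to show albumin. The full prep gets the weakest buffer that returns most of the antibody, since 1 M can sacrifice much purity and give eluates that precipitate after freezing.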